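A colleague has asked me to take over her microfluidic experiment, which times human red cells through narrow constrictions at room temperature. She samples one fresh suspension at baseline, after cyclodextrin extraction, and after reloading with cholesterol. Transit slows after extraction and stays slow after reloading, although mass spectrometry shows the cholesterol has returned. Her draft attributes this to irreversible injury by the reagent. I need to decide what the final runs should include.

Her conclusion assumes that reloading rebuilt the original membrane. Mass spectrometry of an extract cannot tell me where the cholesterol went. Red cells can regain all of it while the cholesterol-rich patches around their edge fail to return, and using a chip instead of a filter does not change that.

So I need live images at each stage. I will give an aliquot 0.55 µM mCherry-D4, a cholesterol-binding probe, for 25 minutes at 20 °C and wash it. After four minutes on poly-L-lysine and four more spreading in fresh medium, it goes straight under the confocal. I will score edge and centre patches per face, checking their positions on unspread cells in uncoated chambers.

Baseline replicates will set my acceptable ranges in advance for content, patch number and edge patches as a fraction of all patches. If only content and central patches recover, I will write exactly that and drop the injury claim as unproven. Nor can I claim that the missing patches cause slow transit, since their mechanical role is not established.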